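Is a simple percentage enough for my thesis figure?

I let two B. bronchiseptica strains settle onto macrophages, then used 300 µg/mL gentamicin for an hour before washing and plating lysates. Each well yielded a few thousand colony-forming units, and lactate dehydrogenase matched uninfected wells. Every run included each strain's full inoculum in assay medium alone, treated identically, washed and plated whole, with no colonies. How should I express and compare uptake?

Yes, the ordinary percentage is appropriate. Trouble arises with this species when a brief, modest gentamicin treatment leaves bacteria alive outside the macrophages. So few are recovered from inside that those survivors can dominate the count, which is why a half-hour exposure can call for around 1 mg/mL.

Your blank plates from the medium-only samples settle that concern. You challenged the complete inoculum of both strains under your actual conditions and plated all of it. Any remaining background is far below counts in the thousands. You also have no sign of the membrane damage that would let antibiotic into the cells.

Keep your dose and timing. For each well, correct the colony count for dilution and plated volume, divide by that strain's measured input, and multiply by 100. Average replicate wells within each run, show the independent runs as separate points, and compare strains with the results paired by run. As usual, support any difference with microscopy that separates surface from internal bacteria. There is no reason to repeat the work with more drug.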